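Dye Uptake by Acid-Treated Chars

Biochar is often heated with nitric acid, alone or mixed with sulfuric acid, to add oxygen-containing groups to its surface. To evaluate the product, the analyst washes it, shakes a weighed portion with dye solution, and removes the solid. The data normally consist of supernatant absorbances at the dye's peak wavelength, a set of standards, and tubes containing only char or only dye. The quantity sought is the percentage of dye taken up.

Compare the full spectrum of the supernatant with that of the dye control before calculating any percentage. To do so, shake char in dye-free buffer at the same dose, pH and contact time, centrifuge it, and subtract this leachate's spectrum from the supernatant's. The remaining band should match the control in position and shape, within the variation among replicates.

The comparison matters because repeated washing may not stop strongly oxidized char from shedding soluble fragments. These are thought to bind dissolved dye, and the band can move some 35 nm toward the red. Absorbance at the original peak then falls, probably exaggerating uptake. Blank subtraction accounts only for light absorbed by the fragments themselves.

The evidence is narrow, and not every dye is affected, so test each combination. Adding known amounts of dye to leachate and comparing the corrected spectra with buffer standards provides a further check.

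When shape and response are preserved, adsorption is 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the residual concentration. When the band moves, report the shift and state that the assay cannot give a value. Reading at the new peak is also unsound, as bound and free dye may absorb differently.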